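Feeding a self protein to dendritic cells is meant to reveal whether a T cell receptor recognises the fragments they display. I read that a good receptor can fail because unfed cells already excite it, probably with pieces of their own copy. My takeaway is that an addition looks feeble when the control has a private supply.

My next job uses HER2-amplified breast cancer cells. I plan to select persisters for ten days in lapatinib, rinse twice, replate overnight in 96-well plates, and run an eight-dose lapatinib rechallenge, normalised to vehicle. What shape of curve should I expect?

My zero-dose cells come straight out of the substance I am adding. If its action outlasts the rinse, they resemble the unfed dendritic cells, although their supply would be borrowed and should dwindle. I would then see a flattened curve and overstate tolerance. If residual inhibition cut the vehicle signal by 30%, a true viability of 60% would read as 86%.

For lapatinib this is only my suspicion. In lung cancer persisters, ALK stays suppressed a day after alectinib is removed, possibly through retention, so fresh medium is no proof of a working target.

I will blot phosphorylated and total HER2 at dosing, at readout and across two weeks of washout, against parental and on-drug cells. Because tolerance can reverse during a long wait, I will rechallenge at the earliest recovery, alongside freshly washed cells, and report change from time-zero counts too.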